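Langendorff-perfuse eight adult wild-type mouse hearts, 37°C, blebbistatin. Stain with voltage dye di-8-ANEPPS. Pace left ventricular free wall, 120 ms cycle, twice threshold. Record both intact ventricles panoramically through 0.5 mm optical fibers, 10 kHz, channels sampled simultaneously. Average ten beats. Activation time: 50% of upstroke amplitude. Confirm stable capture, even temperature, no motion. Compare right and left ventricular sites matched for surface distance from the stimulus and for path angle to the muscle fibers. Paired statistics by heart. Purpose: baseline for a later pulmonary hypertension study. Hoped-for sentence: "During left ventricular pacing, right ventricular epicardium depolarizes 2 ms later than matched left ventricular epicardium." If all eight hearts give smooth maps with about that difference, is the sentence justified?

I have 0.1 ms sampling on simultaneous channels, so 2 ms is resolvable. Stable capture makes averaging reasonable, and motion, temperature, distance and fiber angle are covered. Eight consistent pairs would make chance unlikely.

But the sentence says "epicardium," and I need to know where the light comes from. Each fiber collects fluorescence from hundreds of micrometers into the tissue, so half amplitude roughly marks when half of that weighted volume has depolarized. The mouse right ventricular wall is only around half a millimeter thick, against a millimeter or more on the left. I'm therefore sampling much of one wall and the outer part of the other.

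Could that matter enough? At a transmural speed of roughly 0.2 mm/ms, 0.2 to 0.4 mm of depth corresponds to 1 to 2 ms, comparable to the claimed effect. If deeper left ventricular layers lead the surface, through fiber rotation or Purkinje recruitment, the left signal crosses 50% early and inflates the apparent right ventricular delay. If they lag, as they may near the electrode, the true delay is understated. I can't assume these offsets cancel, because matching surface paths doesn't match the wavefronts underneath.

Smooth maps and pairing don't help, since optical averaging smooths maps and every heart shares the same anatomy. Using the steepest point of the upstroke might track the surface better, but it still relies on the same blended signal. Pulmonary hypertension should also thicken the right wall, so the bias could change with disease.

The delay may be real, but these maps alone wouldn't justify the sentence. I'd report that "right ventricular optical upstrokes reached half amplitude about 2 ms later than those at matched left ventricular sites," and claim epicardial timing only if surface microelectrode recordings at those sites confirm it.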